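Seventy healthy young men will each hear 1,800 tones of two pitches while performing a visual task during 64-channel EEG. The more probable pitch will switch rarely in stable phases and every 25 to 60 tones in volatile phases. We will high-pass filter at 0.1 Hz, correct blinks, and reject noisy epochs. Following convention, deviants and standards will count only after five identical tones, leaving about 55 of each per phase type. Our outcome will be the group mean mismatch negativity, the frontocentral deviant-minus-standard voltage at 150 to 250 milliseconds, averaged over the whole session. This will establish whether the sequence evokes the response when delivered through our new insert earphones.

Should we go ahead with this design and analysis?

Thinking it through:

The sound first has to pass through the new earphones, which could delay it or change its level. If they use the usual air tubes, about 30 centimeters at 343 meters per second adds roughly one millisecond, which is negligible against a window 100 milliseconds wide. They might also deliver one pitch slightly louder. But the probable pitch switches, so both pitches serve as standard and deviant, and fixed acoustic differences largely cancel in the subtraction, as does any electrical pickup from the transducers.

The brain then needs enough regularity to form an expectation, and the volatile phases might weaken it. Yet a few repetitions suffice to establish a standard, the shortest stretches last 25 tones, and every counted tone follows five identical ones. Volatility may shrink the response, but we have no reason to expect it to reverse the sign. Averaging over the session loses any difference between phases, which does not matter when we are asking only whether the response is present. The visual task is also appropriate, since mismatch negativity does not require attention to the tones.

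In processing, a 0.1 Hz high-pass filter leaves a deflection this brief essentially intact, so the main loss comes from the selection rule, which discards most of the 1,800 tones. Pooling the two phase types gives about 110 deviants and 110 standards per man, or perhaps 90 of each after rejection. If single-trial noise is around 10 microvolts, each man's difference has an error of 10 times the square root of two ninetieths, or 1.5 microvolts. Allowing another microvolt of true variation between men gives a spread of 1.8, and across seventy men a standard error near 0.22. Even a modest response of one microvolt would sit more than four standard errors from zero.

We can be confident that this design and analysis will answer the question being asked, so yes, we should go ahead as planned.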